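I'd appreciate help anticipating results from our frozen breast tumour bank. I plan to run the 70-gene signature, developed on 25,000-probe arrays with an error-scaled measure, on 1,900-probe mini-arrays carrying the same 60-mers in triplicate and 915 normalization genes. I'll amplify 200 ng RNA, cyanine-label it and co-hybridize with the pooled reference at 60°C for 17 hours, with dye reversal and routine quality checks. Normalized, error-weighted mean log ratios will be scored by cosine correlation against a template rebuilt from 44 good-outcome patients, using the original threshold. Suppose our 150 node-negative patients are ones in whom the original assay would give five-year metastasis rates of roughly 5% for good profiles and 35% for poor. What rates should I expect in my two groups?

What matters is how many tumours would cross the threshold because of the platform change. The smaller array could distort normalization, since the signature genes themselves vary with prognosis. However, 915 dedicated normalization genes should anchor it well. You also retain the same 60-mers and two-colour reference design, while triplicate spots and dye reversal reduce noise and dye bias.

Replacing the error-scaled measure with mean log ratios changes the relative weights of the genes, so the original threshold might sit slightly differently. But cosine correlation ignores overall scale, gene-specific differences tend to average out across 70 genes, and rebuilding the template puts it on the same footing as your samples. I would expect mainly borderline tumours to switch.

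As a rough illustration, suppose you have 60 good and 90 poor profiles, and five switch in each direction. Even if they carry their original group's full average risk, the rates become about 7.5% and 33%. Borderline tumours probably have intermediate risk, making the real change smaller. Halving the separation would take about a quarter of patients being misassigned, which is implausible with identical probes and good frozen RNA.

You should expect five-year metastasis rates of roughly 5% in the good-profile group and 35% in the poor-profile group, with at most slight narrowing. With that illustrative split, this means about three events versus about 30, so chance will probably move your observed rates more than the smaller array will.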